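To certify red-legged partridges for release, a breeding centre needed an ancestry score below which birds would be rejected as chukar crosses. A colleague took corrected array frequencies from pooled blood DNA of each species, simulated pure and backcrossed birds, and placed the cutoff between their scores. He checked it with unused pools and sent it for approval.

This cutoff could reject pure birds. Pools, including unused ones, can exaggerate species differences, possibly by hiding rare shared alleles. He should type some birds both singly and pooled, comparing Fst against the same reference. After changing 0 and 1 to 0.025 and 0.975, he should replace each frequency f with the first Beta(kf, k(1 − f)) draw nearer the other species. Starting from 200, he should lower k until panel Fst drops by at least the measured inflation, then resimulate the cutoff. This safeguard is little tested, so birds of known ancestry should confirm it.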